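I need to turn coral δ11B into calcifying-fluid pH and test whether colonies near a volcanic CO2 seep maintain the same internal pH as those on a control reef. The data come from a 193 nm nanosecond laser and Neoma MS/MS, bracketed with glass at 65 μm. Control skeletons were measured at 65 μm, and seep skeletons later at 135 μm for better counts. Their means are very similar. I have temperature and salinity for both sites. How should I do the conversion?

Remeasure the seep skeletons before converting anything. Their beam had over four times the area of the glass beam, which on this instrument tends to inflate δ11B, despite the decline that plasma loading predicts. An extra 1‰ adds several hundredths of a pH unit, so a real drop at the seep could be hidden.

Run them alongside some controls with both coral and glass at 65 μm, using identical fluence, repetition rate and mode. If 11B falls well short of 40 mV on 10^11 Ω amplifiers, enlarge all beams together. Do not adjust diameters for different ablation rates. Check that a coral reference agrees with its accepted value within combined uncertainty.

Avoid subtracting a borrowed offset, because the inflation is thinly characterised and depends on the material. Comparing your old and new values will indicate its local size.

Then calculate pH = pKB* − log10[(δsw − δc)/(1.0272 × δc − δsw + 27.2)]. Here δc is the remeasured coral δ11B, δsw is 39.61‰ for normal seawater, and pKB* comes from each site's temperature and salinity. Compare sites using colonies as replicates.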